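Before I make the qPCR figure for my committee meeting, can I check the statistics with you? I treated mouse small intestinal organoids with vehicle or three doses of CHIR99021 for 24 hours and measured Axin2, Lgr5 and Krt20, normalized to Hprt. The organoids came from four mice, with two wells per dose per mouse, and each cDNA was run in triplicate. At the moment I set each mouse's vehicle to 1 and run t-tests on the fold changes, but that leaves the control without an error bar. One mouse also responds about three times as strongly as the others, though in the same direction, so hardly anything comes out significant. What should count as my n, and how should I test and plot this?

Your n is four, because the mice are the independent biological replicates. Average the triplicate Cts, calculate ΔCt (target minus Hprt) for each well, then average the two wells to give one value per mouse per condition.

Run the statistics on those ΔCt values. For each gene, use a repeated-measures one-way ANOVA with mouse as the matching factor, followed by Dunnett's comparisons against vehicle. Matching accounts for baseline differences, and the log scale turns your strong responder's threefold difference into about 1.6 cycles, so keep that mouse in. If your main question is dose dependence, a trend test within the same model is often more powerful, provided the response is expected to be monotonic.

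Plot negative ΔCt against dose so that higher means more expression, with one connected set of points per mouse and the mean overlaid. Vehicle then shows its real variation. If your committee prefers fold changes, plot log2 fold change relative to each mouse's vehicle with 95% confidence intervals. In that version, the control is zero by definition and correctly has no error bar.

Check that Hprt Cts don't drift with CHIR dose at equal RNA input. With four mice, some real effects may still miss significance, so show the effect sizes and point out the consistent direction.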